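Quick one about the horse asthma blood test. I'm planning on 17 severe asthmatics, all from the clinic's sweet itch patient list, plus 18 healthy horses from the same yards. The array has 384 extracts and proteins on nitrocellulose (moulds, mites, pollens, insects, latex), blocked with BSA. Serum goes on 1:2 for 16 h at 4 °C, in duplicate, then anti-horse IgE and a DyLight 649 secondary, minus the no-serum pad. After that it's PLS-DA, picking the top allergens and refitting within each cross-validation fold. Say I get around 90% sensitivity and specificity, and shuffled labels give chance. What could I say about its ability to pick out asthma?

The array responds to serum IgE bound to each spot, so it reports sensitisation, regardless of whether the resulting disease is in the lungs or the skin. The classifier will use whichever IgE differences best separate the two groups.

Different allergen exposure could create such differences, but drawing controls from the same yards largely matches forage, pollen and insects. Remaining differences in stabling are unlikely to produce 90% separation on their own.

Recruitment matters much more. Every asthmatic comes from the sweet itch list, while the controls are healthy, so the two diseases coincide completely. Sweet itch is largely an IgE-mediated allergy to Culicoides saliva, and the array includes insects. Its serum IgE signal is generally clearer than that of severe equine asthma, making it ample to explain the result. Removing the insect spots would not fully help, since cross-reactivity with mites and a broader allergic tendency could carry the same distinction.

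If asthma left no trace in serum IgE at all, these groups could still separate at about 90%. Refitting within folds guards against selection leakage, and shuffled labels would still give chance, because shuffling breaks the link with sweet itch as well as with asthma. Neither check identifies which disease is being recognised.

The result would therefore show that the array distinguishes horses with both sweet itch and asthma from healthy yard mates, with sweet itch the likeliest driver. It would not establish sensitivity or specificity for asthma, and a horse with sweet itch alone would probably test positive. Insect allergens dominating the model would support that reading. To test asthma detection, recruit asthmatics without sweet itch, or compare the present cases with sweet itch horses whose airways are confirmed normal, ideally by examination and lavage cytology. Including all four groups from matched yards would separate the two effects best.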